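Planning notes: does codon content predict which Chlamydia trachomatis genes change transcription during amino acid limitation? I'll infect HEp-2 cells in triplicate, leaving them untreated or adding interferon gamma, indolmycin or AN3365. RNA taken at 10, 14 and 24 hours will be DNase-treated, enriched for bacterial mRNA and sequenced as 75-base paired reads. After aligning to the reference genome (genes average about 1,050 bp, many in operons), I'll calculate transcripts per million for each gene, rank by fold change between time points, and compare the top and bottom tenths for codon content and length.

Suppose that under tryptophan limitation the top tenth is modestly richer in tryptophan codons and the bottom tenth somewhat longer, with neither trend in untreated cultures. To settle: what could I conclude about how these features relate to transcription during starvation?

I want to learn about transcription, but I'm counting surviving RNA fragments, so I'll follow a message from its promoter. Polymerase starts and a ribosome follows. When charged tryptophan tRNA runs short, that ribosome stalls at tryptophan codons, exposing the RNA ahead to Rho-dependent termination and nucleases. The 5′ portion may persist, perhaps protected by queued ribosomes, while the remainder is degraded or never made. Downstream genes in the operon can be lost too, whatever their own codons.

Extraction and enrichment carry these partial messages forward, and 75-base paired reads don't tell me whether each came from a complete transcript. TPM then divides by the full gene length. As a rough illustration, if transcripts stopped after 500 bases, a 500-base gene would keep its signal, an average gene would lose half, and a 3,000-base gene would fall sixfold, all with unchanged initiation. Length cancels from a fold change only if the covered fraction stays constant. Even partial truncation could therefore produce my modest length trend, and untreated cultures wouldn't show it because their ribosomes aren't starved.

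TPM is also a share of the total, so tryptophan-rich genes could rise through increased initiation, protected fragments or greater losses elsewhere. And because starvation stalls development, comparisons between time points partly sort genes by developmental class.

I could conclude that these features are associated with relative RNA abundance during starvation, but not that tryptophan-rich genes are induced or long genes repressed. Premature termination or 3′ decay is my likeliest explanation for the length trend, while the codon trend remains ambiguous. I'd plot coverage along genes and operons against time-matched controls, look for drops after tryptophan codons, and rerank using only 5′ windows of operon-leading genes. With AN3365, drops should instead track leucine codons. I'd confirm with 5′ and 3′ RT-qPCR per genome, using bicyclomycin to test termination and a rifampicin chase to test stability.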